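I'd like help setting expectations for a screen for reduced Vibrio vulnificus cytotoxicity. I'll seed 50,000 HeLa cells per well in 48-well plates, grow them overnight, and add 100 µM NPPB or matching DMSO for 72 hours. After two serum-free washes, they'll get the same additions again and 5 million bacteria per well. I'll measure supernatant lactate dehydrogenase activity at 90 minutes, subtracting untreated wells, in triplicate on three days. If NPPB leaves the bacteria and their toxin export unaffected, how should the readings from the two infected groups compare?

Supernatant lactate dehydrogenase reflects both the fraction of cells lysed and the amount of enzyme in the well. Equal bacterial activity therefore gives equal readings only if the monolayers are comparable at infection, and here they have spent 72 hours under different conditions.

NPPB blocks chloride channels involved in volume regulation and cell-cycle progression, and at 100 µM it can also uncouple mitochondria. Serum binding may soften these effects, but three days allows a modest growth penalty to compound. As a rough illustration, lengthening the doubling time from 24 to 36 hours leaves half as many cells. Control wells will probably reach confluence, narrowing that gap, but even a 25 percent deficit would resemble useful protection.

The washes remove detached cells and previously released enzyme, hiding evidence of earlier toxicity. Subtracting untreated wells corrects background release but not the smaller enzyme pool. Fewer cells also means more bacteria per cell, which could accelerate lysis, but with 5 million bacteria already providing a large excess, this is unlikely to compensate fully.

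The infected NPPB wells will therefore probably read lower than the infected DMSO wells even with bacteria and toxin export unaffected, by an amount that needs measuring. Each treatment should have parallel uninfected wells for spontaneous release and detergent-lysed maximum release, with cytotoxicity expressed as infected minus spontaneous, divided by maximum minus spontaneous. Better still, adding NPPB only at infection, or shortly before, would keep the starting monolayers matched.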